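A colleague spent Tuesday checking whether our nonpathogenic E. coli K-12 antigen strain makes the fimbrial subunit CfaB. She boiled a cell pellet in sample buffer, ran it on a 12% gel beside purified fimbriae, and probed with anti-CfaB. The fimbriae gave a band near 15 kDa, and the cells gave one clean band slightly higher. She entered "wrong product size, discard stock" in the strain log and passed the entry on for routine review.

Keep the stock, because this gel cannot show that the product is wrong. E. coli lysate can slow CfaB, leaving correctly made subunit above the very same protein in a purified sample. The gel needed a lane of standard mixed into lysate from the outset.

Grow the parent strain under the same conditions as the antigen strain. Add purified fimbriae to part of the parent lysate before adding sample buffer, aiming for the intensity of Tuesday's band. Run fimbriae alone, spiked parent, antigen strain and plain parent next to each other, with equal cell equivalents in the three lysate lanes.

Pass the strain if its band is level with the spiked parent's and missing from the plain parent. Both may lie a little above the pure standard. The evidence for this slowing comes from one gel system, so use repeat runs to establish its size here and set a tolerance.

If doubt remains, add fimbriae to the antigen strain's own lysate. One stronger band supports a lysate effect, whereas a persistent doublet suggests that the proteins really differ.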